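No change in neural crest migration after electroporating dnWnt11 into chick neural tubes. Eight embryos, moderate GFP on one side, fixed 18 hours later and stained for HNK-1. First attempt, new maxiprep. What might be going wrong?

My best bet is too little dnWnt11, too late, since moderate, mosaic expression may not outcompete the endogenous ligand. For cranial crest, electroporate at HH8 to 9 with 2 to 3 µg/µl DNA, aiming at the dorsal folds. For trunk, target the level of unsegmented mesoderm. Sequence the new maxiprep first, as GFP doesn't prove the insert is right.

You could also be missing a delay, because crest can catch up by 18 hours and untransfected cells mask defects. Section your existing embryos and score only GFP-positive crest, then fix the next batch at 8 to 10 hours. Compare with GFP-only embryos, since secreted dnWnt11 may reach both sides.

If strong, early expression does nothing, try Dishevelled lacking its PDZ domain, which inhibits planar polarity signaling cell-autonomously.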